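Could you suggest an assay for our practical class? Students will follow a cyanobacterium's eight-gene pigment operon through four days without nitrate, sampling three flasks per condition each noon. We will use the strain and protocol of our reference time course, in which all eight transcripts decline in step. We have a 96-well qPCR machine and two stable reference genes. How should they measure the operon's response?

The economical choice is one amplicon, which means letting one member speak for a group. That goes wrong when members respond differently, and sharing a promoter doesn't prevent it. In a starved cyanobacterium, synthesis transcripts can fall while their neighbors rise or stay level, so an untested marker could give the wrong direction for the rest.

Your reference time course settles this, however. The eight genes are known to move together in the very strain and treatment that the class will use, which is the condition under which a single marker is adequate.

Choose one synthesis gene with efficient primers. At each time, have students subtract the mean reference Cq from its Cq, and then take control ΔCq minus starved ΔCq as the log2 fold change. They can report that curve as the operon's response.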